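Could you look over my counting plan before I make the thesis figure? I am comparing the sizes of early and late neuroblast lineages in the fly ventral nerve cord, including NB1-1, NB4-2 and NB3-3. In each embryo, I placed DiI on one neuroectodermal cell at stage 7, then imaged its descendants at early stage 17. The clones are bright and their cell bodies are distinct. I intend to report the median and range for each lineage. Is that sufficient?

Go ahead and report the medians and ranges, with the number of clones and their segments. Missing first-born neurons and poor recovery of late lineages are concerns with heat-induced Flybow labeling, where recombination appears to follow delamination and often the first division. Your DiI was already in the precursor's membrane while it lay in the neuroectoderm, so its progeny inherit the dye however late it delaminates. You therefore need no later labeling cohort or correction for early cells. Treat the counts as complete lineage sizes at the stage imaged.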